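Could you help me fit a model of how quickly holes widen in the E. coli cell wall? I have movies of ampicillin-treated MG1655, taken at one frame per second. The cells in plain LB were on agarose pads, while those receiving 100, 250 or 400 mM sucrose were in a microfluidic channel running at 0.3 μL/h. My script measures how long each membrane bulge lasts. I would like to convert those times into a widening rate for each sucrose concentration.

Your zero-sucrose point needs replacing before you fit anything. Even slow perfusion can pull bulges off cells. A freed bulge stops growing and lingers, which your model would read as a slowly widening hole and attribute to sucrose.

1. Film plain LB with ampicillin in the same channel at 0.3 μL/h, reproducing any medium switch. Make this your baseline.
2. Time each bulge from a fixed radius, such as 0.2 μm, to rupture. Censor those that leave view or outlast the movie.
3. Mark detachment when a gap appears or the bulge moves independently, then follow bulge and body separately. Time after separation tells you nothing about the hole.
4. Fit rupture and detachment as competing outcomes. Simply deleting detached bulges biases the rate, because longer-lived ones have more chances to come off.
5. Give each concentration's detached fraction, and lifetimes with and without those bulges, with bootstrap intervals.

How much delay detachment explains is unsettled, so plot radius against time for your longest survivors and look for plateaus after separation.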